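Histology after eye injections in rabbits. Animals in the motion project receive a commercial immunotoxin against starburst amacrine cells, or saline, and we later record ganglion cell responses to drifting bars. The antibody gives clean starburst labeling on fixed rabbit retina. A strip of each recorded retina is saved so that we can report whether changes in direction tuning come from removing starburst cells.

1. Count every layer in vertical sections, including horizontal cells. Staining shows only binding, and these cells can be depleted as severely as starbursts while most ganglion cells survive and photoreceptors look normal.
2. Pair ChAT with calbindin or calretinin, which reveal several classes. Check labeling in controls, since patterns and losses seen in ferrets may differ in rabbits.
3. Calculate 1 − (treated density / control density) per class at matched eccentricity, because pooling hides sparse populations.
4. If another class is substantially depleted, attribute tuning changes to the treatment, because the starburst contribution remains unresolved.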